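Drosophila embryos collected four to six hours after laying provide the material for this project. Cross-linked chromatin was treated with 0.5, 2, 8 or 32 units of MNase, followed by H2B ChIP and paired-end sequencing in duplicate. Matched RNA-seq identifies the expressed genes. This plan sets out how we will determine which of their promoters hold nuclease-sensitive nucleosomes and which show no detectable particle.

Discovery will rest on fragments under 140 bp from the 0.5-unit digest. Fragile nucleosomes are already cut internally there, so conventional size selection loses them, while retaining all sizes lets intact particles overwhelm them.

After pooling consistent replicates, we will normalize short and mononucleosomal (140–200 bp) fragments separately, each to its own per-digest total in counts per million (CPM). Candidates need five or more fragments, plus either no overlap with ordinary nucleosomes called across all digests or at least a fourfold short-to-mononucleosomal CPM ratio at 0.5 units.

To confirm fading, we will regress log2(short CPM + pseudocount) on log2(concentration), taking the median of sample medians as the pseudocount, and remove the slopes' GC trend by LOESS (span 0.1). With score and rank both scaled to a range of one, the negative tail is called fragile until the smoothed curve's slope first falls below one. Promoters qualify if a call lies within 200 bp upstream of the start site.

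Sparse short-fragment coverage loses many calls, so uncalled promoters will not be declared empty.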